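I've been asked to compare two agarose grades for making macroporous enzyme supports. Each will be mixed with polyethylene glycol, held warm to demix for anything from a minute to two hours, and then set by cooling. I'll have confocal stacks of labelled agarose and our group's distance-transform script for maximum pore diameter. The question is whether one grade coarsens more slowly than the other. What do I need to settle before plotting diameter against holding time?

The two-hour hold is what catches my eye. Long separation can leave droplets of matrix stranded inside pores, and it may do so in just one grade. The script would correctly call them agarose and then measure distances to them as though they were walls. For a spherical pore of diameter D with a central droplet of diameter d, I'd get (D − d)/2. An 80 µm pore with a 6 µm droplet would come out at 37 µm. Tuning the segmentation would gain me nothing, as the mask would already be right.

Suppose the curves match early, and then a grade with droplets falls behind. The droplets would probably be responsible for that gap, and I'd have to remeasure before saying anything about kinetics.

So my first and most important job is to look at the coarsest stacks of both grades. I'll track every suspicious agarose island through the slices above and below, since a strut seen in cross-section looks just the same. If they all join the walls, the script's numbers stand.

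If some are detached, I'll draw diameters across those pores by hand, wall to wall, disregarding the droplets. Those points get open symbols, because hand values are rougher and can spread more. I'll also do droplet-free stacks by hand, to see how my readings compare with the script's when nothing is in the way.

For the full series I'd like to give filling a go. I'll duplicate the masks, turn agarose islands entirely enclosed in 3D into pore, and rerun both grades at every time with identical settings. Droplets clipped by the stack boundary won't fill, so I'll accept the output only if it tracks my hand measurements. Agarose fractions will come from the untouched masks.

I'll inspect the two-hour stacks first and hold the kinetics plot until any affected pores are remeasured.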